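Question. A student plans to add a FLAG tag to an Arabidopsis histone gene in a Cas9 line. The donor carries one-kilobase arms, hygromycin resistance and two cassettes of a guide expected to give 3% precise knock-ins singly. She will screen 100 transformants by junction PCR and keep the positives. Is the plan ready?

Model answer. She is doubling an adequate input without comparing doses. More treatment can mean less correct product, as when the peptide lactazole is dehydrated exhaustively before its ring closes and loses a water it should keep, probably through a slow side reaction.

Her extra treatment is the second cassette. It may add no cutting and can roughly halve precise yield, or worse, while junction positives hold steady. She could keep a dozen plants with no correct allele among them.

She should remove the duplicate and verify candidates by amplifying the full-length allele from outside both arms. At 3%, her hundred plants give about a 95% chance of success. Evidence from different labs is inconsistent, so if she prefers two cassettes, she should first compare precise yields side by side.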